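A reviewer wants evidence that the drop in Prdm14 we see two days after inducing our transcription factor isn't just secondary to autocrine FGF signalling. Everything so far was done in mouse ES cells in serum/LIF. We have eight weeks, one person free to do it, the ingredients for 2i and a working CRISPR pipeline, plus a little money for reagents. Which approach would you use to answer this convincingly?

I'd repeat the induction in serum/LIF with FGF signalling blocked. Use vehicle, 1 µM PD0325901 and, separately, 100 nM of the FGFR inhibitor PD173074, each with and without induction. Start the inhibitors a day beforehand, refresh daily, and measure Prdm14 at 0, 6, 12, 24 and 48 hours in three independent experiments. Skip full 2i, since CHIR can let phospho-ERK return between feeds, so repression there wouldn't prove independence. That rebound isn't seen everywhere, so check your cells if you do include 2i.

Blockade itself raises Prdm14, so compare fold repression within each condition. Confirm phospho-ERK loss, including just before each feed, and equal induction of your factor. If repression persists, you have answered the reviewer in about a month.

Start an Fgf4 knockout in parallel as insurance, and test it with and without added FGF4 if the inhibitor results are ambiguous.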